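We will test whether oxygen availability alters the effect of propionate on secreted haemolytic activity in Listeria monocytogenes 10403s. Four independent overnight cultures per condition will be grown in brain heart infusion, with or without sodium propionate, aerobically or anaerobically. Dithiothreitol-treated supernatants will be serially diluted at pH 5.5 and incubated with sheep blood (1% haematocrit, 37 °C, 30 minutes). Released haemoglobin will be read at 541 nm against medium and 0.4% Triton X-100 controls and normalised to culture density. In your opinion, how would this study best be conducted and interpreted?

The design is sound. I would run it as a two-by-two experiment and judge it by the interaction between oxygen and propionate, using log-transformed haemolytic titres normalised to culture density.

Take each titre as the reciprocal dilution giving 50% lysis between the medium and Triton controls, because a single dilution near complete lysis can hide large differences. Each culture supplies one replicate. Equilibrate the anaerobic medium beforehand, harvest all conditions at a comparable growth phase, record final density and pH, and assay chilled supernatants promptly against one batch of washed blood cells.

One might wonder whether air simply oxidises listeriolysin O, the main haemolysin, making aerobic cultures look less active. However, dithiothreitol reverses that thiol oxidation in every sample, and the common pH of 5.5 favours activity equally. Carried-over propionate is diluted along the series and is unlikely to lyse cells at usual millimolar doses. Density normalisation allows for the lower yield expected without oxygen.

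If the fold change caused by propionate differs between atmospheres, with an interaction confidence interval excluding zero on the log scale, oxygen availability alters its effect. Significance in one atmosphere alone does not establish that. Similar fold changes with a narrow interval would indicate little dependence on oxygen, although four cultures may miss a modest interaction. Report the result as secreted haemolytic activity per unit density, which reflects production, release and stability together.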